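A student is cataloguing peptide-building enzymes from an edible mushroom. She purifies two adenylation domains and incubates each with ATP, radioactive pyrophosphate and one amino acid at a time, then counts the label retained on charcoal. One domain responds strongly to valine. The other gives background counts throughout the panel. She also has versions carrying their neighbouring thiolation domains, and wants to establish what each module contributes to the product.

Counts like these arise when a domain forms an aminoacyl adenylate and then runs backwards, incorporating labelled pyrophosphate into ATP, which binds charcoal.

**1. Has she shown that the second domain is inactive?**

She has not. A domain whose adenylation is effectively irreversible produces little labelled ATP even with its true substrate. Evidence on how often this happens is thin, so she should test the forward reaction before changing the protein or panel.

**2. How should she do that?**

She should repeat the whole panel with hydroxylamine, which traps adenylates as hydroxamates. Each 300 µL reaction contains 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. After 16 hours at 30 °C, she adds an equal volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, centrifuges, and reads the supernatant at 540 nm.

She subtracts each substrate's no-enzyme blank and calculates 100 × net signal / highest net signal. Her provisional choice is the strongest substrate clearly above the no-amino-acid control, with initial rates settling close rankings. Substrates that are already hydroxamates bind iron themselves, so she should examine those by mass spectrometry. A hit would not prove irreversibility, since trapping uses more enzyme and time. Failure in both assays would suggest a missing substrate, misfolding or poor boundaries.

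**3. How can she confirm a hit?**

She incubates the phosphopantetheinylated two-domain protein with substrate, ATP and magnesium, then measures its intact mass. The shift should equal n × (amino acid mass − 18.01 Da) for n attached residues. Some modules attach several, hiding the single-residue shift, so she should limit amino acid and ATP to about two equivalents per protein. Lastly, she compares her assignments with the product, allowing that one domain may supply several residues.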